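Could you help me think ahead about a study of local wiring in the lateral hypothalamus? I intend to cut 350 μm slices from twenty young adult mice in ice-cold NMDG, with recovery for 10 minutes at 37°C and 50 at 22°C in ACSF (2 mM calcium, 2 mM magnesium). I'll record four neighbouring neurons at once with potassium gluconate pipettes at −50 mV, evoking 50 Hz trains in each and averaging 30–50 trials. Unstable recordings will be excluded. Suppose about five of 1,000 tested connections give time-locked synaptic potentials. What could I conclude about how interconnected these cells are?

Five in 1,000 is 0.5%, with a 95% interval of roughly 0.2–1.2%. Could the preparation be hiding a dense network? Slicing cuts axons, but neighbours suffer least, and comparable cortical slices commonly retain connection rates of 10% or more. Even losing half your connections would put the true rate near 1%. Your calcium supports release, trains expose facilitating synapses, and averaging reveals small responses. With the usual low-chloride gluconate solution, −50 mV provides driving force for both excitation and inhibition.

You could conclude that neighbouring lateral hypothalamic neurons are very sparsely connected by fast synapses, at around one connection per 200 tested.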